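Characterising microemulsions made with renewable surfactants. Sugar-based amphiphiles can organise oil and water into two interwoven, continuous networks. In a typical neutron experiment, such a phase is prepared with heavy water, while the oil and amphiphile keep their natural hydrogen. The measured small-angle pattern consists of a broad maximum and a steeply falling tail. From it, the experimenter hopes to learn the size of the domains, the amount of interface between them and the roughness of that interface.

The detail that matters is the layer of bulky, hydrated, hydrogen-rich headgroups, which matches neither liquid. It probably adds a q⁻² contribution that offsets the damping in I = Kq⁻⁴exp(−q²t²). Even a convincing fit may therefore understate the roughness t and overstate S/V. This explanation awaits testing by contrast variation.

Two checks are required. The first concerns shape. After an independently established background is subtracted and K and t are fitted, q⁴exp(q²t²)I must be level beyond the peak. A shoulder that withstands reasonable adjustments of background and t invalidates the model, as can happen with deprotonated di-rhamnolipid without salt.

The second concerns magnitude. Obtain the repeat distance d from a Teubner–Strey fit and calculate S/V = πφ(1−φ)K/∫q²I dq, with φ denoting oil's share of the combined oil and water volume. Bicontinuous geometry predicts (d/2)(S/V)/[φ(1−φ)] ≈ 6–7, so values of 8–10 suggest an inflated area.

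Even when a plateau exists, S/V and t are reported as apparent. Without one, report d and the correlation length, withhold t, and omit or flag S/V.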